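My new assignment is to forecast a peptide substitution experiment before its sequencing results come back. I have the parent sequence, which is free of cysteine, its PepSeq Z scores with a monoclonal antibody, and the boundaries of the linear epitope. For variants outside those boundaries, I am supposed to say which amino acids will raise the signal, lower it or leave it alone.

Most people would start by marking everything unchanged, then perhaps award cysteine a gain because two linked peptides could engage both antibody arms. I think both moves would mislead me. An unpaired cysteine tends to reduce recovery in this assay even when it is remote from the binding site, so I will mark it as lower throughout.

For every other amino acid, I will write that there is no consistent direction. I must explain that this still allows a particular variant to finish far above or below its parent, because the surroundings of an intact epitope affect enrichment.

I will leave the size of the cysteine loss open until the data arrive. Then I can divide each flanking cysteine variant's Z by the parent's and take the median, expecting less than one. Grouping the rest by amino acid against the parent's replicate range will reveal how widely they scatter.

That also tests my forecast, which has only a small evidence base. Disulfides might explain the loss, but I should not present them as its proven cause.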